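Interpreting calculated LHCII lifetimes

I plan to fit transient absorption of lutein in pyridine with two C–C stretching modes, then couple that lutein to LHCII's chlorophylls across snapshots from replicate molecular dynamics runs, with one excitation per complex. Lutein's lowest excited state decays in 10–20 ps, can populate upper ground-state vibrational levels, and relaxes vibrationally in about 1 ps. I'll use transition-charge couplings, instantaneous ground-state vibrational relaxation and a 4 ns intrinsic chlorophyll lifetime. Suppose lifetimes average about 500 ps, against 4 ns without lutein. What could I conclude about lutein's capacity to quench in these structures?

Let's follow our one excitation. It spreads among the chlorophylls, where it can decay at 0.25 per nanosecond or pass to lutein. With no second excitation, there is no annihilation. Once on lutein, it can return to chlorophyll or decay in 10–20 ps. The roughly 1 ps vibrational relaxation favours trapping, and return from the excited state is accounted for provided our forward and backward rates obey detailed balance.

Next, lutein's decay leaves some energy in upper ground-state vibrational levels. Does emptying them instantly manufacture a sink? For that to matter, hot lutein would have to hand back a chlorophyll-sized quantum, roughly 15,000 cm⁻¹ or ten or more stretching quanta, before cooling within picoseconds. That is negligible with these weak couplings. Hot ground-state absorption could also blend into our transient spectra and bias the fitted lifetime, but a few picoseconds hardly matter against a 500 ps overall decay. Entry into lutein is the bottleneck.

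That brings us to the transition charges. Lutein's lowest state is nearly dark, so their magnitude is uncertain, and the transfer rate scales with coupling squared. Our added decay rate is roughly 2 minus 0.25, or 1.75 per nanosecond. Halving every coupling would give a lifetime of roughly 1.5 ns, still clearly quenched. We would need couplings about four times smaller to get back near 3 ns. The exact number is therefore much less secure than the existence of the pathway.

We can conclude that, within this model, lutein is an effective quencher in these structures. It shortens the lifetime eightfold and dissipates roughly 87% of the excitations, with an effective quenching time near 570 ps. Instantaneous ground-state relaxation does not undermine that. The result establishes a calculated capacity to quench, while showing that it acts as a regulated switch in leaves would require comparing quenched and unquenched conformations.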